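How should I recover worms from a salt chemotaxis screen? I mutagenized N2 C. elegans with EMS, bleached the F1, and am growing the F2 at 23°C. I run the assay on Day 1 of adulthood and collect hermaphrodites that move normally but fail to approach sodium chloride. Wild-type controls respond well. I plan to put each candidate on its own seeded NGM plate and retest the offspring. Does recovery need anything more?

Your plan is fine. Single the candidates and let them self-fertilize.

Recovery becomes difficult when selection happens around Day 4 of adulthood, after hermaphrodites have used most of their sperm. Those animals need young males, and an earlier one-day pulse of FUdR, followed by drug-free plates, can improve their yield. You are collecting on Day 1, when they still have plenty of sperm and most of their brood ahead of them. Neither the pulse nor males are needed. Selfing also works in your favor, because a homozygous recessive mutant gives homozygous offspring that you can test directly.

Pick the worms gently and promptly after the assay, give each a labeled plate with food, and look for larvae over the next two days. Take more candidates than you need, since some mutagenized animals are sterile and some normal ones miss the salt by chance. Retest each line as synchronized Day 1 adults alongside N2. Then freeze the lines whose defect repeats, and backcross them to remove unrelated mutations.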